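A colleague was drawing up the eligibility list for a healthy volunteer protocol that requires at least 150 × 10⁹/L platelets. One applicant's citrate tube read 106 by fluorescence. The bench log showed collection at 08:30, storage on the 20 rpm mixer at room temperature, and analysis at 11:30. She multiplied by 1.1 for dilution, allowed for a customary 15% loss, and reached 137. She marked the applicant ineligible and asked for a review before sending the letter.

Hold the letter, because this applicant probably qualifies. The dilution step is correct, but a 15% allowance suits a tube that has stood still. Three hours of gentle rotation roughly doubles the loss, to about 30%. The platelets gather into clumps, and neither fluorescence counting nor the dilution factor recovers them.

The calculation should be fresh count ≈ dilution-corrected count / (1 − fractional loss). Here, 106 × 1.1 is about 117, and 117 / 0.70 is about 167, which is above the cutoff. Even fresh citrate can read around a tenth below EDTA, so the circulating count may be higher still.

Record the measured result and label 167 as approximate. The allowance rests on limited evidence and varies widely between people, so decide eligibility from a new sample analyzed promptly. Choose EDTA, whose count hardly moves with rotation, unless this applicant's platelets clump in it. Simply changing to magnesium sulfate would leave the problem in place. Those tubes are stable standing upright, but lose about as much as citrate after three hours on the mixer.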